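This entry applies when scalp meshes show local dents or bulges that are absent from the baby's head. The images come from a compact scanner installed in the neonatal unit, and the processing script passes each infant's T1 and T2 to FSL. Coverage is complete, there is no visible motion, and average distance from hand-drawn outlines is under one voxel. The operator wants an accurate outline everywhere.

Newborn scalp usually stands out more clearly on T1 than on T2. Giving Betsurf both can more than double 95th-percentile error, whether the infant is preterm or term. Remove T2 first. Because T1-only Betsurf can still miss badly in places, also try thresholding T1. Maximise w0 × w1 × (m0 − m1)², using each class's voxel fraction w and mean intensity m, then fill in three planes and take the boundary. This is not established across scanners, so compare both with your outlines and, if means are similar, keep whichever has smaller extremes.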